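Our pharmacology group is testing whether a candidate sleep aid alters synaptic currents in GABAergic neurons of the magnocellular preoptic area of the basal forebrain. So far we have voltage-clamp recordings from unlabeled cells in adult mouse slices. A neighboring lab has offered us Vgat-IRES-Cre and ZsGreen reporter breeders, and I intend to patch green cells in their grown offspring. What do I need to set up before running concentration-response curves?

Take the Vgat driver, but label its neurons by injecting a Cre-dependent AAV in adulthood. In the offspring you describe, any cell that ever made Cre stays green for life. That can include a majority of basal forebrain cholinergic neurons, so your curve could blend two cell types with different drug sensitivities. Virus reports only Cre activity after surgery and catches just a few percent of the cholinergic cells. It will miss some GABAergic cells, but you need only a handful per slice.

Here is the workflow.

1. Order a fluorophore-only DIO or FLEX vector, such as hSyn-DIO-mCherry in serotype 10. Begin at a few times 10^12 genome copies per ml.
2. Pick coordinates from an atlas and test them in a pilot animal.
3. At around eight weeks of age, inject about 30 nl on one side. Add some Cre-negative littermates and a few mice for histology.
4. Give expression four weeks to develop.
5. Examine the Cre-negative brains, which should be essentially dark. Otherwise, dilute the virus or try another lot.
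6. Run Vgat in situ hybridization. In your nucleus, divide the cells positive for both Vgat and mCherry by all mCherry cells, aiming for 95% or better. A ChAT stain should show little overlap.
7. Once those checks pass, prepare 250 µm coronal slices in cold NMDG solution. Record clear of the needle track, with biocytin in the pipette for identification afterward.
8. If you later introduce chemogenetic receptors, use viral labeling for the controls too, so both groups sample the same population.

You may not need surgery to test the compound on cholinergic neurons. ChAT-Cre crosses and adult virus both tend to label cholinergic cells almost exclusively here, although either needs confirming with ChAT staining. Experience is mixed across labs and individual mice, so rely on your own histology for both drivers.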